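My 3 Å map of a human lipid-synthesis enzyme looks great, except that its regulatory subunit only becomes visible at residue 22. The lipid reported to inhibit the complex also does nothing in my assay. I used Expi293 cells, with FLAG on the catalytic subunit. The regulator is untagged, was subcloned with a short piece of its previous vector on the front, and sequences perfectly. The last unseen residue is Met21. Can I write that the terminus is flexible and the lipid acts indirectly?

Neither claim is safe yet, because those residues may never have been made. That piece of vector could favor a start at Met21, and a regulator lacking its inhibitory end can still give a beautiful structure. Delete the carried-over DNA without altering the second codon. Alongside it, express an intentional Met21-start control. Compare both with your current sample by high-resolution gel, looking for about 2.2 kDa, and by lipid titration. A match to the control points to truncation. This explanation rests on little evidence, so verify it by N-terminal sequencing.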